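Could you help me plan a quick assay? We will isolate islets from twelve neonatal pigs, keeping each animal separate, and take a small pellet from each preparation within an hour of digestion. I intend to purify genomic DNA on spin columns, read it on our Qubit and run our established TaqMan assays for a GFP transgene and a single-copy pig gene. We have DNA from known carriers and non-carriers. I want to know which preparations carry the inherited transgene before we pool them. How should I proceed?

Your plan is suitable as it stands. Fresh neonatal pig islets cause trouble when the goal is to measure expression. Their RNA is expected to be heavily degraded on culture days 0 and 1, and a Qubit RNA IQ score can look acceptable regardless. Your template, however, is genomic DNA, so the condition of the RNA has no bearing on the answer. Any acinar cells in the pellet come from the same piglet and carry the same inherited transgene.

1. Label each pellet and its culture dish with the animal's number. Use fresh tips throughout, because carry-over from a carrier could make a non-carrier look positive.
2. Purify the DNA according to the column instructions, taking an empty tube through the procedure as an extraction blank.
3. Measure concentration with the Qubit double-stranded DNA assay, and dilute every sample to the input your established protocol specifies.
4. Run both TaqMan assays on each preparation with your usual replicates. Include a known carrier, a known non-carrier, the extraction blank and a no-template control.
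5. Read the controls first. The carrier should give both signals, the non-carrier should give only the pig gene, and the blanks should give neither.
6. Call a preparation positive when both targets amplify as they do in the carrier. Call it negative when the pig gene amplifies normally and GFP does not.
7. Repeat any sample whose pig gene is late or absent, since a failed reaction cannot show that the transgene is missing. Repeat any with conflicting replicates too.

You have no need for an RNA integrity measurement or for extra days in culture. Take the pellets straight after digestion, genotype them as usual and pool the preparations according to those calls.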